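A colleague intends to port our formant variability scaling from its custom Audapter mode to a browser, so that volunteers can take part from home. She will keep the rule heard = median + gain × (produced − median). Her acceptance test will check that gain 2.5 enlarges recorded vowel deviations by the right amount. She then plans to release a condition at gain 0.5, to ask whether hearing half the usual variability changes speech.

The acceptance test must cover attenuation. Our Audapter mode magnifies accurately on average, yet leaves about half the mid-vowel deviation at gain 0. My own suspicion is that tracking and filtering errors swamp small deviations. The browser needs its own measurement, so record input and output at gains 0 and 1. For each speaker, divide mean heard by mean produced distance from the baseline median, in F1–F2 cents. If gain 0 already gives about 0.5, try a gain near 0 first, and release only after confirming that ratio at the chosen setting.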